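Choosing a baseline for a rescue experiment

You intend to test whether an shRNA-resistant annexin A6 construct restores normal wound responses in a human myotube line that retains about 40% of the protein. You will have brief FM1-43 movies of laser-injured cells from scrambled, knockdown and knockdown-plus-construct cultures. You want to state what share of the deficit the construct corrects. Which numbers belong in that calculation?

The share corrected depends on measuring the deficit properly, and clear dye failures alone may make it look too small. In one line with one shRNA, around half of knockdown traces drift upward or level off very high, although most wounded cells detach within the hour and few controls do. This varies between labs, so examine your own knockdown first.

1. Record grid positions for targets and unwounded neighbors in all three groups.
2. Set dye boundaries from controls with and without calcium. Call low plateaus repaired, large continuing rises unrepaired, and everything else undetermined.
3. Revisit each position an hour after injury and stain for viability. Loss is the number of missing wounded cells divided by all wounded cells.
4. For each independent experiment, calculate (knockdown loss − rescue loss) / (knockdown loss − scrambled loss), provided knockdown clearly increases loss.

Rescue supports specificity, but the construct might be restoring adhesion. Before claiming restored repair, confirm that neighbors stay attached, remaining cells are alive and unrepaired traces predict loss.

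If neighbors detach or dead cells persist, abandon the attachment calculation. Otherwise, when traces are ambiguous, report rescue of one-hour loss together with viability and the three dye classes.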